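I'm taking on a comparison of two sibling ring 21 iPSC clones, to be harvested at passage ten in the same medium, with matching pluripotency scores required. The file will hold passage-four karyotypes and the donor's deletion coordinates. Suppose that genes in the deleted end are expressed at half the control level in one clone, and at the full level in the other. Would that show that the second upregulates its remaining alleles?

Uneven differentiation is the stock explanation, but the matched pluripotency scores make it unlikely. What I'm really assuming is that a shared origin means shared contents later on. Lineages that carry something fragile can part ways, and early records won't show it.

Rings are fragile in iPSCs, probably owing to sister chromatid exchange. The second clone could have lost its ring and doubled the normal 21. I'd then be crediting one allele with the output of two.

Fresh banding could reveal that swap, but it couldn't establish dosage along the rest of the chromosome, because even a ring seen in every metaphase may have lost or rearranged segments, however stable the donor's cells or the sibling clone. Each clone needs its own copy-number measurement at passage ten.

I'll divide both harvests and run the DNA on arrays with SNP probes, converting calibrated log2 ratios L by C = 2 × 2^L. Two copies with homozygosity along the whole chromosome would indicate isodisomy. I'll consider upregulation only if the deleted end still fits one copy within noise.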